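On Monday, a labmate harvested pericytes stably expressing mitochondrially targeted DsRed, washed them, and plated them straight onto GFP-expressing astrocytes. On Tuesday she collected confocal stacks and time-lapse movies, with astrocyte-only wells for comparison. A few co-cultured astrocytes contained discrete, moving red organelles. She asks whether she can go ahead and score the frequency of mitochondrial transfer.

A label can mimic transfer when it leaves donors and stains the recipients' own mitochondria. That happens with freshly applied MitoTracker, which is why dye-stained donors need thorough washing and about a day in dye-free medium before mixing.

Her pericytes make a mitochondrially targeted protein, so there is no loose dye to clear, and plating them immediately was fine. She can score as planned: set the threshold from the astrocyte-only wells, count astrocytes with red organelles inside their boundaries in the stacks, and divide by all astrocytes examined.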